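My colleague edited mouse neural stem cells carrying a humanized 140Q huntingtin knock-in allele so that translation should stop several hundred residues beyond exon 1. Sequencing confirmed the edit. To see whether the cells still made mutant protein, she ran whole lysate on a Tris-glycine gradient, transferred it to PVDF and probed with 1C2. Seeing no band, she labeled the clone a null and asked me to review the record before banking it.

The null label is premature. Even this longer allele may yield only exon 1-sized protein, which 1C2 can overlook at native expression and PVDF can fail to retain. Repeat on nitrocellulose with mEM48, initially at 1:50, keeping the stacking region to catch aggregates. Inspect the 50 kDa area regardless of predicted length. Include a repeat-matched exon 1 control, because migration depends on the gel and can reach about 100 kDa on Tris-acetate. Experience with brain lysates differs among laboratories, so confirm that the control appears and wild-type cells lack the band.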